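Ribosome-stalling drugs are used to hold ribosomes and their partners together until an antibody assay can detect them. Brief, mild treatment can do this. Strong or lengthy treatment can lose a partner's signal, probably because the cell responds by shutting down translation initiation.

Trimming chick retina is likewise meant only to ready it for electrodes. Yet corners tend to set off a spreading electrical disturbance, probably through minor injury, that can silence light responses across the piece. Both procedures act on material that is alive enough to react.

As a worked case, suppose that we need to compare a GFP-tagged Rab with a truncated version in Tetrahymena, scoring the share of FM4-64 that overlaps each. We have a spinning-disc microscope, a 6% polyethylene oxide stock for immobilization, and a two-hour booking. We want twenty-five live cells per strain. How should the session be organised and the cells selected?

Like the drug, the mount is a restraint whose effects may grow with exposure. As in the retina, the preparation may then report its own disturbance. Dye drawn into Rab-free compartments would lower the score, so a truncated protein imaged on older slides could seem mistargeted. Compartments with green signal could conceal a true defect.

The form of the disturbance has to be learned by observation. Immobilized Tetrahymena can acquire apparent multivesicular phagosomes, possibly a stress response, which accumulate FM4-64 and become more frequent with time, particularly in polyethylene oxide. Use a pilot to set a slide lifetime and an exclusion rule that distinguishes them from ordinary food vacuoles and posterior endosome clumps. Mix labelled cells 1:1 with the stock just before each mounting. Examine every candidate from top to bottom in the dye channel alone, and acquire and quantify only cells with few or no multivesicular bodies.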